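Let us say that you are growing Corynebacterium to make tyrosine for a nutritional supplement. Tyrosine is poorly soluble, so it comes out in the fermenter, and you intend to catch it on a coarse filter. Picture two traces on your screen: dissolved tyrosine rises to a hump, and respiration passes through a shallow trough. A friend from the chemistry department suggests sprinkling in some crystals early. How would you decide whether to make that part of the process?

You might be tempted to try it, watch the hump disappear, and declare success. But you are selling recovered solid, and a smooth trace tells you neither how much there is nor whether you can collect it. With a product precipitating among live cells, seeding can remove the hump while respiration still dips, the titer stays put, and the filter clogs sooner. That experience comes from a different product, so for tyrosine take it as a reason to check.

Here is the check. Grow one culture with crystals and one without. Harvest them together, and straight away time the same volume of each through identical filters. Do not leave either in the refrigerator over a long weekend, as storage can itself spoil filtration. Then dissolve and assay all the tyrosine in a whole-broth sample, subtracting what you sprinkled in.

Is only the seeded broth slow? Leave the crystals out. Do both clog? Try harvesting earlier or separating another way. Do both run freely? Then seed only for a higher titer. And if you have no spare fermenter, skip the crystals and filter on the day you harvest.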